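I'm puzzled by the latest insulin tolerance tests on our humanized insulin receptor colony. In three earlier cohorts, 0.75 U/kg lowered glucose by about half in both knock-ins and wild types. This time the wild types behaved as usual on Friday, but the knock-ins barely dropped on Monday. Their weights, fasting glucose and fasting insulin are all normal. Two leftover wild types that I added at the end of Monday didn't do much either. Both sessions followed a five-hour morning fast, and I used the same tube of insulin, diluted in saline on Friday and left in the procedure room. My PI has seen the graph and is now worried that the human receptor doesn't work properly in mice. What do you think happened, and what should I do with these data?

Your insulin most likely lost potency over the weekend. Dilute insulin sticks to plastic, especially in saline without carrier protein, and three days at room temperature won't have helped. The giveaway is that Monday's wild types failed too. Three good cohorts and normal fasting insulin also argue strongly against a faulty receptor.

A dosing error or unusual stress on Monday could also affect both genotypes, so check the syringes, volumes and any room disturbances or cage changes.

Keep the data, but mark Monday as a failed run because its controls didn't respond, and exclude the whole session. Genotype is confounded with day, so the graph can't support a comparison. Show your PI those two wild types plotted over the knock-ins, beside the earlier cohorts.

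Repeat after a week's rest, with the same fast and dose and both genotypes interleaved. Dilute insulin that morning from an in-date, refrigerated vial into saline with 0.1% BSA. At 0.075 U/mL, 10 µL per gram gives your dose. Read glucose at 0, 15, 30, 60 and 90 minutes, with rescue glucose ready.

If everyone responds poorly, replace the stock vial. If only the knock-ins do, check their genotypes and insulin-stimulated Akt phosphorylation in liver and muscle. I expect they'll drop normally.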